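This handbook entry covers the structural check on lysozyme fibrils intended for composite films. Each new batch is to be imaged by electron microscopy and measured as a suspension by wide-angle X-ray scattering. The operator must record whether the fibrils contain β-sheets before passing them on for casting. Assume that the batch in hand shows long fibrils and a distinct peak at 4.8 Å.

1. Subtract the solvent and capillary background, so that the remaining peaks belong to the sample.
2. Confirm the spacing with d = 2π/q. A peak near 1.31 Å⁻¹ matches the 4.8 Å separation of β-strands.
3. Accept that peak as evidence of β-structure. An infrared check is needed when the reflection is absent, because some short peptides form sheets without showing it. This batch shows it distinctly, so that concern does not apply.
4. Record the batch as β-sheet fibrils and release it for casting.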